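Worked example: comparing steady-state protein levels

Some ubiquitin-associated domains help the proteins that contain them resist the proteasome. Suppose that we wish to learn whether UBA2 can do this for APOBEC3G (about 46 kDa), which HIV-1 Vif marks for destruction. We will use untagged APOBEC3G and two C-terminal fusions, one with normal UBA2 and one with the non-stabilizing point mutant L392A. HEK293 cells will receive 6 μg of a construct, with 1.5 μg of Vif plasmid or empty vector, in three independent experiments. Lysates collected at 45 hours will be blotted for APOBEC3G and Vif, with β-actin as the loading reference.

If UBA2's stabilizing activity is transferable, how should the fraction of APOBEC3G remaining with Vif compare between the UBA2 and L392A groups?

A protein's steady-state level reflects the balance between synthesis and destruction. Vif recruits a ubiquitin ligase to APOBEC3G, speeding its destruction by the proteasome and weakening its band. A domain that resists the proteasome should lessen that drop.

For each construct, we normalize the APOBEC3G band to β-actin, then divide the value with Vif by the value with empty vector. This fraction remaining allows for differences in baseline expression. The fusions will run at roughly 51 kDa, and the Vif blot shows whether the groups expressed comparable amounts of Vif.

Might an added domain protect APOBEC3G simply by getting in Vif's way? To explain a difference between the fusions, it would have to obstruct Vif in only one of them. Both carry an addition of the same length at the same position, differing by one residue, and Vif binds APOBEC3G's N-terminal domain, whereas the addition is at the C terminus. Any effect of bulk should be shared, and would appear as protection of the L392A fusion relative to untagged protein.

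Thus, if the activity is transferable, **the fraction remaining should be higher with UBA2 than with L392A**, and the L392A fusion should be depleted about as much as untagged APOBEC3G. Illustrative values might be 0.7 for UBA2 and 0.2 for the other two. Such a difference, repeated across the three experiments, would indicate that UBA2 carries its stabilizing activity over to APOBEC3G.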